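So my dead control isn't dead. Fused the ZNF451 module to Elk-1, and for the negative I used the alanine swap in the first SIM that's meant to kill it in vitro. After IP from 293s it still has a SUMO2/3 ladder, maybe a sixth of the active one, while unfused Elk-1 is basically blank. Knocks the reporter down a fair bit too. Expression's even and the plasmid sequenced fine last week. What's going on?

Most likely it's just partly active. The module has two SIMs, and a single mutant that looks dead in vitro can still work in cells, perhaps because the remaining SIM recruits the cell's own SUMO machinery. A little SUMO represses Elk-1 strongly, so the reporter fits too.

I'd mutate both SIMs, adding a mutation in the intervening PLRP motif if a ladder persists. These mutants may not behave the same in every system, so check the double against unfused, active and SIM1 versions by blot and reporter, at a few DNA doses, since repression may be saturating.

If the ladder and repression both go, you have your control. If only the ladder goes, the appendage itself is probably hindering Elk-1, so test a size-matched inert fusion and try a longer linker or the other terminus. Keep the SIM1 mutant as a useful intermediate.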